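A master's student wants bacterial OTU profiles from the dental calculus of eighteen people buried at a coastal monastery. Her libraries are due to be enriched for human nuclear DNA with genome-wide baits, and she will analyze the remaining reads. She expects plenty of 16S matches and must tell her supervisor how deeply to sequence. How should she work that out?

**Can she use a shotgun assignment rate?**
No. The capture workflow roughly halves the share of apparent 16S reads assigned to OTUs, for unknown reasons, without reducing the 16S proportion.

**What should she measure?**
She should compare unique assigned reads per million sequenced, duplicates included in the denominator, in a few libraries before and after capture, equally subsampled and identically processed.

**When should she sequence more?**
She should add depth only if that yield falls, trying an increase scaled to the loss and confirming that unique assigned reads rise. If it holds, she should keep the usual depth.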